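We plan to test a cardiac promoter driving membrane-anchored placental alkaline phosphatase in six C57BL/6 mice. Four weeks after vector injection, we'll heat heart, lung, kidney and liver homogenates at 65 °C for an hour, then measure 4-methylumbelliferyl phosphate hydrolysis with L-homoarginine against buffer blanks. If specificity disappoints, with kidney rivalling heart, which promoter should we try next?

**Best answer:** Your readout depends on having silenced everything else that makes the same signal. Suppression usually leaves a remainder, which can matter greatly if the source is plentiful or the readout sensitive. Cells with disabled calcium channels, for instance, can keep producing calcium spikes, probably because a trickle still enters.

Your remainder is the mouse's own phosphatase. Kidney can stay highly active despite both heat and homoarginine, so you could discard a perfectly specific promoter.

Before switching, assay organs from several vehicle-injected mice alongside the treated ones, normalize to protein, and subtract each organ's vehicle mean. Fix part of every kidney for staining, with a known positive tissue. Regard a high kidney reading as probable background unless it exceeds vehicle and staining or reporter mRNA agrees.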